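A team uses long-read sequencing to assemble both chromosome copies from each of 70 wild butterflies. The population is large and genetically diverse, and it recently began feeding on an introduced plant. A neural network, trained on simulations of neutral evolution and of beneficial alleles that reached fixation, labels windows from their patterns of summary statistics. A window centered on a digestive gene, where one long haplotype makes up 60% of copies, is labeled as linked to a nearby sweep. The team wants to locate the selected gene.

**1. Does the label rule out the digestive gene?**

No. The haplotype could reflect a hard sweep in progress, which this network has never seen. Such sweeps mostly receive linked labels even when exactly centered. Long reads cannot supply a missing training class.

**2. Wouldn't the remaining diversity produce a soft call instead?**

It rarely does. The likely reason is that a single frequent haplotype on a varied background looks like the region beside a finished sweep. Searching the soft calls would therefore miss most of these targets.

**3. How should the team proceed?**

They should retrain with four more classes: partial hard, partial soft and a linked version of each. About 2,000 simulations per class under the butterflies' history is a reasonable start, with partial sweeps ending uniformly between 0.20 and 0.99. Direct targets occupy the middle of 11 subwindows, and linked ones occupy a random flank. Roughly three quarters of partial hard sweeps may then be recognized, with little harm to existing classes. This may not hold in every system, as results vary among groups, so they should compare held-out confusion matrices before and after.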